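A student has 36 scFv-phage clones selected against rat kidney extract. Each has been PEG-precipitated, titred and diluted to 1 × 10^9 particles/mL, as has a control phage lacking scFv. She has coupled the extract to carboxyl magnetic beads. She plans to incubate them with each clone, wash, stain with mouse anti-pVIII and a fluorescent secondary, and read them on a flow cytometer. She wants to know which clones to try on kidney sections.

**Question 1. When can washing before anti-pVIII give misleading hits, and does that apply here?**

It can mislead when clones are tested as untitred supernatants. Some phage stick nonspecifically, survive the wash and get stained, so a productive culture can look like a binder. Leaving free phage present during primary staining can then flatten the background, probably because they absorb spare antibody, although that explanation is untested.

Here every clone and the control are at 1 × 10^9 particles/mL. No clone can gain brightness by supplying more phage, so she should wash first as planned.

**Question 2. How should she run the assay?**

She should confirm the coating with an antibody against a known kidney protein. Next she mixes 40 µL of beads, carrying about 200 ng of protein, with 100 µL of each preparation, including replicate controls and a known binder if available. After overnight incubation at 4°C, she pellets the beads and washes them in PBS.

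She adds mouse anti-pVIII at 1 µg/mL, shakes for one hour at room temperature, then pellets and washes again. She stains with fluorescent anti-mouse secondary at about 4 µg/mL and records the geometric mean fluorescence of 10,000 events. Finally, she divides each clone's value by the control average. She needs no control dilution series, because there is only one concentration to represent.

**Question 3. What can she conclude from a bright clone?**

More of that clone remained on the beads than did control phage supplied at the same concentration. A ratio of at least two is a reasonable, though arbitrary, basis for taking it forward. The ratio does not rank affinity, since antigen abundance and scFv display still affect brightness. She should sequence the passing clones and let the kidney sections establish which ones recognise their targets in tissue.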